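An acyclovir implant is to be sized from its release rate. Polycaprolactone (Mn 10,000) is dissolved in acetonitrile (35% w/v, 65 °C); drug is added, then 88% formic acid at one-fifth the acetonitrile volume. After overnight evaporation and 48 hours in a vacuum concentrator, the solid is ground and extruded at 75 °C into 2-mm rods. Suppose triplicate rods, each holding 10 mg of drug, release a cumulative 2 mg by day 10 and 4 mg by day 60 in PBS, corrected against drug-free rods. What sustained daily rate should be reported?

I'd separate out the early burst first. The remaining release is 2 mg over 50 days, or 40 µg/day.

Could the formic acid undermine that? Warm aqueous acid can cleave polycaprolactone, so some chain shortening is plausible before it evaporates. That would matter if I were attributing release to intact Mn 10,000 polymer or comparing solvents. Here, though, any cleavage is part of making the implant and is already reflected in its measured release. The acetonitrile and most of the acid should leave during drying and extrusion.

The acid could also formylate some of acyclovir's hydroxyl groups. However, that ester retains the chromophore and should hydrolyze back in PBS quickly relative to a 50-day interval, so I expect little effect on the total.

I also can't assume a constant rate from two points. If release follows the square root of time after the burst, it falls from roughly 70 to 30 µg/day across this window, which matters for a minimum dose but leaves the average unchanged.

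I'd report about 40 µg/day per rod (0.4% of the load daily), averaged over days 10–60 in PBS, following 2 mg in the first ten days. That applies to rods made by this process and shouldn't be extrapolated beyond day 60.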